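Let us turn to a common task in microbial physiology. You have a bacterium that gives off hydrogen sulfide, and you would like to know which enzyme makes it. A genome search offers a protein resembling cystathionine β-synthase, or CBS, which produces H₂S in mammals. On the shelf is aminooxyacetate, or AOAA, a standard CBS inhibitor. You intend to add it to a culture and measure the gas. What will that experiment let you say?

Most people predict less gas if the target is there and no change if it isn't. But you can also get more. Give 50 micromolar AOAA to *Shewanella oneidensis* MR-1, growing aerobically in LB at 30 degrees, and its H₂S release rises. Delete its *cysK* gene and release also rises. Put the gene back and that rise is reversed.

Why would that be? What you measure is production minus consumption and other losses. The CBS homologs in this organism are annotated as cysteine synthases, enzymes that look like CBS but normally use up sulfide to make cysteine. Both kinds depend on pyridoxal phosphate, and AOAA inhibits many enzymes with that cofactor. So the drug probably stops CysK from consuming sulfide while other enzymes keep releasing it, though increased production is also possible.

That example concerns one strain, one dose and one set of conditions. Where a true CBS is known to supply the sulfide, you can still reasonably expect a decrease. Where all you have is resemblance, plan for both directions, as follows.

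First, set up parallel cultures in your usual medium, with and without AOAA, taking 50 micromolar as your starting dose. Second, measure H₂S with lead acetate strips or methylene blue, and stay below saturation. A strip that is already black cannot show you more. Third, divide by cell density. Fourth, repeat the comparison, and if an increase returns, believe it.

Fifth, a workable way to understand that increase is to compare three strains: the wild type, a deletion of a suspected consumer, and the deletion with the gene restored. If release goes up without the gene and comes down with it, you have shown that the gene limits net release.

So never name CBS as the source on the strength of the inhibitor alone, and when the gas goes up, make *cysK* the first gene you delete.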